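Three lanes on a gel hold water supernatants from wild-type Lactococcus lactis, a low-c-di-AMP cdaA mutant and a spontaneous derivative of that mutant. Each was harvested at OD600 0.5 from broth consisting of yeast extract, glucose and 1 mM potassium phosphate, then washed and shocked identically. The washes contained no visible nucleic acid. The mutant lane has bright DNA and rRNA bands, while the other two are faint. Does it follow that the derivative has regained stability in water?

Start from what makes a band. If N cells enter the water, a fraction f burst, and each releases an amount q of nucleic acid, then the unsaturated signal is roughly S = k × N × f × q, where k covers loading and staining. Matched harvests and handling make k and N similar. Assuming similar q, the order of band strengths follows the order of f.

However, f depends on both the strain and its last growth medium. GM17, heart infusion or added NaCl can push a fragile strain's f toward the wild-type value. After such growth, a faint lane could reflect protection by the broth.

These cells all grew in unsalted glucose-yeast extract broth, so that ambiguity does not arise, and the bright parental lane confirms that fragility was exposed. The direct reading therefore holds: a smaller S means a smaller f, and the derivative is more stable than its parent. No regrowth is needed. Report the direction only, since an uncalibrated gel does not establish a ratio.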